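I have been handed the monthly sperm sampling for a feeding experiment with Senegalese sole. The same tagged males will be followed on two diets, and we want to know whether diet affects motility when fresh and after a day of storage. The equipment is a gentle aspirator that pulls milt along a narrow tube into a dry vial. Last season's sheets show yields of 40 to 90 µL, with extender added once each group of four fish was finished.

What worries me is the wait in that tubing and vial. I cannot realistically strip sole without getting urine, which changes osmolality and pH and seems to activate sperm prematurely. A few minutes undiluted costs motility and storage life. The first fish in each group waits longest, so sampling order could even masquerade as a diet effect. Picking clean-looking drops would only waste sperm.

The milt needs to meet extender as it leaves the fish. Extender in the vial would not protect drops stuck in the tubing, so I will replace the aspirator with a 1 mL syringe.

Before touching a male, I will load 160 µL of modified Leibovitz extender, four times my lowest expected yield, push it to the tip and note the reading. I will massage the testes gently several times and press along the ducts towards the pore. Every drop goes straight into the extender with gentle mixing, urine or not. That includes the first, which weak evidence suggests is the best.

Only then will I measure, subtracting 160 µL from the total and checking tiny yields by pipette in a microtube. A total of 220 µL would mean 60 µL of milt, needing another 80 µL of extender to reach four volumes. If I have loaded too much, I will record total volume divided by milt volume as the dilution factor. Tubes go over ice and then to 4°C.

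For motility, I will activate 1 µL in about 20 µL of seawater and read at 30 seconds, in triplicate, repeating at six and 24 hours. I expect a decline by six hours regardless. Nearly motionless samples are unfit for use but stay in my records. For each diet, I will report the proportion still motile and the motility among those, without claiming that either measures fertility.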